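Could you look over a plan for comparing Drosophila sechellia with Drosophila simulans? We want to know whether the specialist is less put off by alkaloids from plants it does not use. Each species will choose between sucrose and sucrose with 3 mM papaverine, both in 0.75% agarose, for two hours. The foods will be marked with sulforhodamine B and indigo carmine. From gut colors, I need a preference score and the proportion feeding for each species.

Most people would begin by making the papaverine food red on half the plates and blue on the rest. That cancels a color preference only if both labels last, and indigo carmine has been seen to lose visibility in papaverine food. Flies that ate only that food can then pass for unfed, while mixed feeders pass for sucrose-only feeders. A species that readily accepts papaverine could appear to reject it and to feed poorly. Averaging the two arrangements still leaves half the error.

I would run the comparison this way.

1. For both species, always add 0.5 mg/mL sulforhodamine B to the papaverine food and 0.25 mg/mL indigo carmine to the plain sucrose. Alternate where the foods sit, but never exchange their dyes.
2. Give each species its own control plates of red sucrose against blue sucrose. A fixed pairing leaves any dye preference in the result, and the species may differ in that too.
3. Make up each dye with and without 3 mM papaverine. Compare the colors without flies, first when fresh and again after your full storage time plus two hours.
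4. Offer each dyed food alone to each species, then dissect to confirm that you can see the meal. A pale gut may just mean a small meal, so consult the samples from step 3.
5. Count red, blue, purple and uncolored flies on each test plate. The preference index is (red − blue)/(red + blue + purple), and it is negative when papaverine is avoided.
6. Report colored flies divided by all flies as participation, and require at least 50% for a plate's index to count.

The evidence for fading is qualitative, with no established rate or dose dependence. Step 3 will show how your own food behaves, but there is no correction factor to rescue plates run with papaverine in blue.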